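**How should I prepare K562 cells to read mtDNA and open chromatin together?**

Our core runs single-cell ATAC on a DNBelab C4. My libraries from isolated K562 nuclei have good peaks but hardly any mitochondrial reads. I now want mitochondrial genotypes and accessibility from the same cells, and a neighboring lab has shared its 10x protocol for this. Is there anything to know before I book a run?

**Best answer**

Most people would copy the 10x preparation, including its formaldehyde step, but on C4 that tends to leave mtDNA at under a fifth of fragments. Cold methanol can raise this to around two thirds in cell lines, with better transcription start site enrichment. Formaldehyde crosslinks may obstruct PCR in the droplets, although that is unproven.

Put washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice. Pellet at 300 × g and wash in 1 mL of cold PBS. Permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Wash three times at 400 × g in 1 mL of that buffer made at pH 7.4 without detergent. Every spin takes 5 minutes at 4°C. Resuspend in PBS with 1% BSA, count and tagment.

The evidence is limited, so check a small batch against your nuclei libraries at similar depth first.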